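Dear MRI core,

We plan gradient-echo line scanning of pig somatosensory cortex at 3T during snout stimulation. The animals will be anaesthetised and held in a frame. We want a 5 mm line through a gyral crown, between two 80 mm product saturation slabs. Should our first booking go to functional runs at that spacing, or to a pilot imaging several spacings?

Dear colleague,

Movement would be most people's first concern, but anaesthesia and the frame should cover it.

I am more interested in your reliance on wide bands to outline a slender target. The wider the band a pulse selects, the more gradually its effect tails off. Your slabs may therefore spare the sulcal walls, whose layers would be superimposed on the crown's, making a depth-specific response look diffuse.

Please book the pilot. In human work at 7T, lines can be much broader than the entered gap: some systems produce 7–9 mm at +4 mm, and others need overlap. We can only suspect the same of ours until we look.

We will collect an unsaturated reference and phase-encoded images with your functional timing, beginning at +6 mm. We will then bring the slabs together, crossing into overlap only while the centre has enough signal. If reaching 5 mm leaves inadequate temporal SNR, we should program and test thin, sharp inner bands with thick outer ones, which can achieve about 4 mm at 7T.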